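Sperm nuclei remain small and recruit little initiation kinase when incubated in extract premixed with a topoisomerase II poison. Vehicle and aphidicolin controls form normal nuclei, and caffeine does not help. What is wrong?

Most likely the poison is going in too early. Topoisomerase II loads rapidly onto decondensing sperm chromatin, and a poison such as etoposide traps it there and can stunt the nuclei. Poor import probably then limits recruitment of the kinase Cdc7. The normal aphidicolin nuclei and lack of caffeine rescue both argue against an ATR checkpoint explanation. This timing effect may not hold in every lab or for every poison, so check it in your extract.

1. Change the order first. Assemble nuclei without drug until they are round and importing, usually about 30 minutes, then promptly split the reaction and add poison or vehicle, as replication starts soon afterwards. Run a premixed sample alongside. Take a chromatin sample at addition, because some kinase will already have bound.
2. Check nuclear size, test import with a fluorescent NLS substrate, and blot chromatin for the kinase, topoisomerase II, Mcm2 to 7 and histone H3. If late addition traps less topoisomerase and restores size, import and recruitment, the defect was probably secondary to assembly. If recruitment stays low in normal nuclei, you may have a specific effect, and caffeine is worth retesting.
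3. If late addition also stunts the nuclei, the dose is probably too high. Try twofold dilutions with constant vehicle, and check for precipitate.

If the drug must be present before any initiation, license DNA in high speed supernatant and then add nucleoplasmic extract, which supports replication without nuclear assembly.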